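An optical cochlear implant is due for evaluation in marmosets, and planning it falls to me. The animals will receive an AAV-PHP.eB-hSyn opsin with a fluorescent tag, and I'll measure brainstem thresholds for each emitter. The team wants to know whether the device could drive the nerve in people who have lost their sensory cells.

I must count total and tagged inner hair cells before crediting any response to neurons alone. In gerbils, hSyn can drive expression in those cells when delivered in AAV-PHP.S. PHP.eB is said to spare them, but that comes from sections containing few hair cells and settles nothing for marmosets.

I'll stain for the tag and both cell types in every turn of about three treated ears, plus one from an untreated animal. With labelled neurons and a full, negative row, I'll accept sparing. Otherwise, I'll require responses from ears lacking hair cells before making the clinical argument.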